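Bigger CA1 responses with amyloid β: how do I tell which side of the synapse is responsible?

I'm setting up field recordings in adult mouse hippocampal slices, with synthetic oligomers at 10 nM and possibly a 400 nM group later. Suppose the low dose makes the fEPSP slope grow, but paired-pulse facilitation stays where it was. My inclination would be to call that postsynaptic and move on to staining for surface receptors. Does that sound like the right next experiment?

Do a release imaging experiment first. At mouse CA3-CA1 synapses, 10 nM synthetic oligomers can increase release with no change in standard facilitation, so your result wouldn't exclude the terminals. Treat 400 nM as a separate question, since release can fall there, with a raised paired-pulse ratio.

For each dose and its vehicle:

1. Keep 300 µm slices at 35°C in ACSF with 2 mM calcium and 1 mM magnesium. Block glutamate receptors with 10 µM NBQX and 50 µM APV.
2. Start 20 µM FM1-43, wait 3 minutes, deliver 1,200 stimuli at 10 Hz, and leave the dye for 2 more minutes.
3. Clear background dye with 0.2 mM ADVASEP-7 for 15–20 minutes.
4. Unload at 5 or 10 Hz, using the same rate throughout, and image every 15 seconds.
5. Compare fluorescence half-lives. Faster loss means greater release.

Your field rig can add supporting evidence, because the low dose can reduce the ratio in cyclothiazide, an inhibitor of AMPA receptor desensitization. Put 100 µM in both groups and record pairs 25 or 50 ms apart at 0.067 Hz until you have at least 10 stable minutes. Add 10 nM oligomers or vehicle, wait 30 minutes, and remeasure the second slope divided by the first. Track drift in time-matched slices without cyclothiazide. This test ranks below imaging because the drug could itself affect release, inhibition or oligomer action.

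Its effect on control ratios also varies from lab to lab, going up, down or nowhere. Check yours just before and 10 minutes after wash-in, with time-matched solvent controls. Follow up a rise by testing whether oligomers blunt it, and otherwise don't argue that desensitization hid anything.

Book the microscope before ordering antibodies. At 10 nM, expect faster unloading, and when you see it, follow up the terminals even though facilitation is flat.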